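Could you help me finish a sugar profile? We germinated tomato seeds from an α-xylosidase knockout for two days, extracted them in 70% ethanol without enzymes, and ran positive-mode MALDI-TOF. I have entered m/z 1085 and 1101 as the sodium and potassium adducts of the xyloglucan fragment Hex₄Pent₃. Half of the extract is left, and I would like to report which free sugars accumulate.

Leave 1101 unassigned for now. Free xyloglucan oligosaccharides can be substantially oxidized in germinating xylosidase-deficient Arabidopsis seeds, though tomato needs its own test. Routine MALDI-TOF cannot separate an oxidized sodium adduct from an unmodified potassium adduct.

Dry your remaining extract, redissolve it in water, and run high-resolution negative-mode LC-MS/MS, where deprotonated ions carry no metal. Search for 1061.341 and its partner 15.995 Da higher, 1077.336. Fragment the partner. Losing 136 Da instead of the usual cross-ring 120 Da places an extra oxygen on the reducing-end residue. If you see this, report the two sugars separately.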